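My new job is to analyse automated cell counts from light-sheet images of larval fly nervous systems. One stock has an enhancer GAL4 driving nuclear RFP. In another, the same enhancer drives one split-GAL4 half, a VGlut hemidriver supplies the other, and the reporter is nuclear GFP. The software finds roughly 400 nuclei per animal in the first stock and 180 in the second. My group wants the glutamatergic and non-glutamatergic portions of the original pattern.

There is no FLP here, but calling the pattern 45% glutamatergic with 220 cells left would still assume that one genotype labels a subset of another. The hemidriver is a separate transgene and the reporter has changed, so some green nuclei could belong to cells that the original stock never shows. Accurate segmentation cannot settle membership.

The measurement I most need is VGlut in situ hybridisation in the original GAL4 stock. I will segment the red nuclei, score those cells for VGlut and divide double-positive cells by all red cells in each larva. Subtracting within that larva gives a valid remainder.

I cannot predict how much outside labelling this design produces. To check, I will count matched cholinergic and GABAergic combinations too, and compare the three-way sum with the parent. A clear surplus means overlap or outside cells, which GABA staining can help distinguish, whereas agreement could conceal both missing and extra cells. I will also compare anatomy and brightness and image single-hemidriver controls.

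Today I can report only each genotype's count, spread and sample size.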